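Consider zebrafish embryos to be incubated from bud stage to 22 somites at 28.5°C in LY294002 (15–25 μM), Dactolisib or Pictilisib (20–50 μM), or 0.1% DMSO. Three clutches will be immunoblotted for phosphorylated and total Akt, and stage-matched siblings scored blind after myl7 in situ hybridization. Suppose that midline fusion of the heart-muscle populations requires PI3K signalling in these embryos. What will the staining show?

The myl7 probe marks heart-muscle cells, which arise as two populations on either side of the embryo. They move towards the midline during somite formation, meet posteriorly and then anteriorly, and form a ring by about 20–22 somites. Treatment from bud stage covers this whole movement while sparing most of gastrulation, and stage matching keeps a general delay from being scored as failed fusion.

All three compounds inhibit PI3K, so the blots should show less phosphorylated Akt relative to total Akt. They can also inhibit mTOR, although Pictilisib does so far more weakly than it inhibits PI3K. Could that change the staining? It would have to restore fusion in embryos lacking a signal they need, and there is little reason to expect that from inhibiting a kinase that acts largely downstream in the same pathway. The overlap would matter for proving from the drugs alone which kinase is responsible, but here the requirement for PI3K is given, and the prediction follows from it.

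The DMSO embryos will mostly show a single myl7-positive ring at the midline. Embryos treated with any of the three inhibitors will much more often show incomplete fusion, ranging from a U shape joined only posteriorly to two separate bilateral patches (cardia bifida), with more severe defects expected at higher doses.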